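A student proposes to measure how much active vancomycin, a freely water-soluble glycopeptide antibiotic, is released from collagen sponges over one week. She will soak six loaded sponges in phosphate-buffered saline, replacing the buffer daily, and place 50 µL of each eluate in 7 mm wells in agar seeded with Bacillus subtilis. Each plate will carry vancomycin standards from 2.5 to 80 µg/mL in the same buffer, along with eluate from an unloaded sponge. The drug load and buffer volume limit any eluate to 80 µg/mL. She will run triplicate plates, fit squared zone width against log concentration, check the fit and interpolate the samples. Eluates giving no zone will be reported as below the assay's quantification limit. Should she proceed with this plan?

The assay depends on vancomycin in an eluate behaving like vancomycin in a standard, so the drug needs tracing from sponge to zone edge.

On soaking, some drug dissolves and some may remain associated with collagen. Retained drug is correctly excluded from a release measurement. Daily buffer replacement keeps the surrounding concentration low, and solubility is no constraint at 80 µg/mL or less. Some vancomycin may degrade in warm, neutral buffer, but released drug waits at most a day for collection, and loss of potency is properly reflected in an assay of active antibiotic.

The eluate also carries salts and possibly collagen fragments or processing residues. Salt and pH can shift zone size, but the standards share the same buffer. An inhibitory leachate would be revealed by the unloaded sponge. Dissolved collagen could in principle bind drug and slow its diffusion, but vancomycin's strong affinity is for the D-alanyl-D-alanine ends of bacterial wall precursors, which collagen lacks. Substantial interference therefore seems unlikely.

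Next, 50 µL enters a 7 mm well, filling it to about 1.3 mm, which ordinary agar depths accommodate. Vancomycin is fairly large and diffuses slowly, but it does so equally from samples and standards, and Bacillus subtilis is a well-established sensitive indicator for it. Standards on every plate absorb differences in agar depth, inoculum and incubation. Squared zone width against log concentration is the relationship expected from diffusion, and the fit will be checked.

At the top of the range, an early burst would normally threaten to exceed the curve, but the load and volume cap every eluate at the highest standard. At the bottom, late eluates may contain too little drug to produce a zone. Reporting these as below the quantification limit avoids the false claim that release has stopped. Six sponges supply the independent replication, while triplicate plates reduce reading error.

None of these candidate failures is likely to distort the result, and confidence in the design is high. She should proceed with the plan as written.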